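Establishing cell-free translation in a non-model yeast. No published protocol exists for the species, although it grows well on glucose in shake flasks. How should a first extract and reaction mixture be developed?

Start from a Saccharomyces protocol, using a capped, polyadenylated luciferase mRNA with a short, unstructured leader. Check first whether the species reassigns CUG, and avoid that codon if so.

Harvest one to two litres in mid-exponential growth, working quickly because glucose starvation shuts down initiation. Wash in cold 30 mM HEPES-KOH at pH 7.4, 100 mM potassium acetate, 2 mM magnesium acetate and 2 mM DTT. Grind under liquid nitrogen and thaw in about 0.5 mL buffer per gram, with 0.5 mM PMSF. Chilled bead beating also works if grinding is impractical. Spin twice at 30,000 g for 15 minutes, avoiding lipid and pellet, and freeze a few aliquots as they are. Desalt the rest on Sephadex G-25, and freeze the richest fractions in aliquots, ideally above 20 mg/mL protein.

Try 15 µL reactions containing half extract, 100 ng mRNA, 1 mM ATP, 0.2 mM GTP, 25 mM creatine phosphate, 0.2 mg/mL creatine kinase, 50 µM of each amino acid, 2 mM DTT and RNase inhibitor. Screen final magnesium at 1 to 5 mM against potassium at 80 to 180 mM, reading after 30 and 60 minutes at 25 °C beside no-RNA controls. Skip nuclease treatment initially, since it can cost activity.

Once you have a signal, try 20 mM fructose-1,6-bisphosphate in place of creatine phosphate and kinase. It can be the better fuel in undesalted extract, which probably retains small molecules that glycolysis needs. That may not hold for your species, so test both fuels in both portions, retuning magnesium for each.

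Prepare S. cerevisiae extract alongside. If only that works, mix the two: strong inhibition suggests nucleases or another inhibitor, while little effect points towards changing harvest or lysis.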